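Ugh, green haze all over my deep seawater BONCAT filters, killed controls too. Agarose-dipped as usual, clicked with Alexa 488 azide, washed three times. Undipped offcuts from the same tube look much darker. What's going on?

The agarose is almost certainly the culprit, most likely by holding on to unreacted dye. Haze in the killed controls rules out real incorporation, and the dark offcuts largely clear the membrane and click mix, assuming they were clicked alongside.

The simplest fix is to click undipped filters, comparing DAPI counts before and after to check cell loss. If you need agarose for CARD-FISH, embed after the click, and check that cells and signal survive hybridisation. If you must dip first, use fresh 0.1% low-melting agarose, drain it well, and try dropping the azide to about 1 to 2 µM. Check that a live sample stays bright, since deep cells have little signal to spare.

For the same reason, switch to Alexa 488 picolyl azide, at 5 to 10 µM on undipped filters. It chelates copper and clicks more efficiently, picking up faint cells that standard azide misses. If they remain weak, remove the membrane's own background by drying the filter cell-side down on a slide thinly coated with 3% gelatine, peeling it off and checking cell recovery.

The other candidates for the haze are an autofluorescent or contaminated agarose batch, and dye aggregates, which look speckled and can be spun out of the stock. To sort these out, run blank filter pieces with old agarose, fresh agarose and none, each with and without the click. Haze that needs both agarose and dye means retention, while haze without dye means the agarose itself is glowing.

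Your existing filters may be recoverable. Try three 15 minute washes in plenty of PBS at 37 °C, then 50% ethanol for 10 minutes, all in the dark. The clicked label is covalent and will stay put. If the haze persists, use spare undipped wedges, because counting through it will miss faint positives.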